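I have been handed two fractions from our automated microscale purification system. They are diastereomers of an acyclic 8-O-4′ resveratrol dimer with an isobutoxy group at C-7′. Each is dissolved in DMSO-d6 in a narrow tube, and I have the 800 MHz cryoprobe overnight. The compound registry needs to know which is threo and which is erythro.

Extra field strength won't rescue the usual coupling rule. In DMSO, J(7′,8′) is practically identical for both isomers, even in ethers, and ROE cannot separate them either. I'll spend the night on carbon spectra under identical conditions, locating C-7′ and C-8′ by HSQC and HMBC. The fraction with both carbons about 0.5–1 ppm further downfield is provisionally threo. Then I'll see whether it has the larger coupling in acetone-d6. That check works for alcohols, at roughly 7 versus 6 Hz, but is untested for ethers, so my entries will say tentative.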